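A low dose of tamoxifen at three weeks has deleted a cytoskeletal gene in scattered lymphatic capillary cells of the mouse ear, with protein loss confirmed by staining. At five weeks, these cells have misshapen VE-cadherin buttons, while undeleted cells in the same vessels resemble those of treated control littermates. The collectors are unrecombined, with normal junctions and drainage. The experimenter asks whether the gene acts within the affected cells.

A button's appearance reflects both its cell's genotype and the condition of the vessels downstream. A mutant-control difference can therefore contain a local effect and an indirect one. The indirect contribution arises when collectors are severely disrupted, which can disturb even untargeted capillaries within two weeks. Here the collectors are healthy, so that contribution drops out, leaving local gene loss. The standard mosaic comparison follows. Measure button length, spacing and orientation in deleted and undeleted cells, calculate the differences within each mouse, and interpret a consistent difference as cell-autonomous.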